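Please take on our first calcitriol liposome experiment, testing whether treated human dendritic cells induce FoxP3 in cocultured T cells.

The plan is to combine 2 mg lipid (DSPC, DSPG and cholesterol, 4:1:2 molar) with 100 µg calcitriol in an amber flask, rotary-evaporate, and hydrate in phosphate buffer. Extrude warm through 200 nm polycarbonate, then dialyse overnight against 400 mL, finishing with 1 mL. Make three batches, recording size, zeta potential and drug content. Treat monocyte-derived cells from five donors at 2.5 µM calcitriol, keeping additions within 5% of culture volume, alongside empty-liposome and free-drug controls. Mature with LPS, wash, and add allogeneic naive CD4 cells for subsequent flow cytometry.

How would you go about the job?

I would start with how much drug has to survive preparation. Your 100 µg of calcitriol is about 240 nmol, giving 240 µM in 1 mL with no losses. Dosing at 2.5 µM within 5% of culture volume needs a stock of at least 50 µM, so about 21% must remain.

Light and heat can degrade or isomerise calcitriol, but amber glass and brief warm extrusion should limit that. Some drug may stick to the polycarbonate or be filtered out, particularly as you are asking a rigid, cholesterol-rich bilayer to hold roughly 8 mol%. Your content assay would report that loss without preventing it, so I would ask now whether this membrane can hold a fifth of the drug. DSPC's saturated chains pack closely and may leave little room for calcitriol, with anything excluded being removed by extrusion or dialysis. On the other hand, rigid bilayers often hold their cargo well once it is inside.

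Which effect wins has been measured experimentally and cannot be calculated from the plan. Cholesterol-containing DSPC liposomes lose nearly all their calcitriol in this process, whatever their charge, while those made with unsaturated DOPC retain more than half. The evidence is narrow, but the gap is large. Your stock would probably be only a few micromolar, with nothing amiss in size or zeta potential.

I would make all three batches with DOPC, DSPG and cholesterol at 4:1:2, still using 2 mg lipid and 100 µg drug. After confirming at least 50 µM, I would dose each by measured content, match the empty liposomes for lipid, and run the coculture as planned.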